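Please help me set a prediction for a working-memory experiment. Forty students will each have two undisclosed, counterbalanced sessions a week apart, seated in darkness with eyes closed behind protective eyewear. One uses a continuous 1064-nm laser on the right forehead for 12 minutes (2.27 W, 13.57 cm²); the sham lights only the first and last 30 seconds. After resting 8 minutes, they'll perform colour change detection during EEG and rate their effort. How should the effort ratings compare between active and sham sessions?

The irradiance is about 167 mW/cm², delivering roughly 1,630 J in the active session and 136 J in the sham. Darkness, closed eyes and eyewear remove visual cues, leaving warmth as the main possible difference. If roughly half the light is absorbed, tissue receives about 1 W, spread over several millimetres of depth and removed by conduction and blood flow. A rough estimate is a skin temperature rise of a few degrees over several minutes, against a degree or less for each sham burst. Some participants could therefore notice warmth, although gradual warming is blunted by adaptation and both sessions begin identically.

For this to shift effort ratings, participants would have to remember the difference across a week, interpret it as treatment, and then work or report differently, consistently enough to move the group mean. With forty paired observations, a reliably detectable shift is about 0.45 standard deviations of the within-person differences. A mild sensation in undisclosed sessions is unlikely to achieve that. Lingering physical discomfort is less plausible still, since skin warming decays over minutes and should have largely faded during the eight-minute rest. Effort will mainly reflect task difficulty, which is identical, and familiarity, which is counterbalanced.

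The prediction is that effort ratings will be about the same after active and sham illumination, with a mean paired difference near zero. Equal ratings would not themselves prove successful blinding, so warmth ratings and a condition guess should be collected after the second session.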